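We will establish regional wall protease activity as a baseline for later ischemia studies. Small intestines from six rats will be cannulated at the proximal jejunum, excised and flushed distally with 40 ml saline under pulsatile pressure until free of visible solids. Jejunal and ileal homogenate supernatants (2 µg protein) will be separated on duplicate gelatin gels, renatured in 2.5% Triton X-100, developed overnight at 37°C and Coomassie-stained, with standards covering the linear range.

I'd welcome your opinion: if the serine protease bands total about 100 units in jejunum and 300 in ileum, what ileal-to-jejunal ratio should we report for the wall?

My first thought is about what the saline does besides removing solids. It carries jejunal contents, including pancreatic proteases, through the ileum, so could it deposit the difference? If the walls were really equal, two thirds of the ileal signal would have to come from that brief exposure. Yet the ileum already meets these enzymes continuously in life, and 40 ml is roughly four or more luminal volumes, with clean saline following the displaced contents. I expect net removal from both regions. Some enzyme will remain in mucus or tissue, but that is largely what the wall carried beforehand.

Next I wonder whether the pulsatile pressure strips the jejunal mucosa, since it is nearest the cannula. To create this ratio, it would have to selectively remove about two thirds of the jejunal activity per unit protein. With an open outlet and isotonic fluid, I would expect some loss of loose mucus, but nothing on that scale.

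Then I follow the sample through the gel. Homogenization mixes enzymes with inhibitors, SDS separates many of those complexes and can reveal activity from some precursors, and Triton allows only part of the enzyme to refold. The bands therefore measure recoverable gelatin-degrading activity, which can exceed what is free in living tissue. Both regions receive the same treatment, however, and I see no reason for a threefold regional bias. Overnight development could saturate the clearing, but the standards cover the linear range, and equal protein loading gives a common denominator.

I would report an ileal-to-jejunal ratio of about 3, calculated within each rat and summarized across the six. I would label it as serine protease activity per microgram of soluble protein from flushed wall, measured by gelatin zymography. That is a suitable baseline for the ischemia work, and it makes no claim that the wall synthesized those enzymes.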